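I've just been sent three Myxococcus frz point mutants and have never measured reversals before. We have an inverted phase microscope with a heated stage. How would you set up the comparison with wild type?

I'd film isolated cells on agar pads, with the parental wild type in every session.

1. Grow cells in CYE at 32 °C to an OD600 near 0.5, then dilute to 0.1 in TPM.
2. Spot 2 µl on fresh 1.5% TPM agar, cover, seal against drying and leave for 30 minutes at 32 °C.
3. Film at 20x or 40x, every 15 seconds for 45 minutes.
4. Score 50 moving cells per strain, blinded, on each of three days.
5. Compare reversals per cell per hour, including zeros, with days as replicates.

Expect wild type to reverse roughly every 7 to 15 minutes. A frzE deletion is a useful low-reversal control. If mutants look normal, try 0.03 to 0.15% isoamyl alcohol, which stimulates Frz and can expose signalling defects. Use several doses, including zero, because an overactive mutant can stop reversing at high doses and resemble the deletion.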